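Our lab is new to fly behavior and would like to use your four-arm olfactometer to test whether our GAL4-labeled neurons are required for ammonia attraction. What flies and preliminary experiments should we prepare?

Start by crossing your GAL4 to UAS-Kir2.1 or UAS-TNT, with each parent also crossed to the matching background strain as controls. Before visiting:

- Confirm expression with UAS-GFP, including in the ventral nerve cord.
- Check that silenced flies survive and climb normally. If not, use temperature-sensitive GAL80 to restrict silencing to adults.
- Rear about ten groups of 25 flies per genotype, aged 4 to 7 days at testing, plus spare wild types and controls.
- Avoid CO2 for the final two days, and agree on a starvation schedule with us.

Plan the first session around a wild-type ammonia dilution series and air-only runs, since high concentrations can repel and arms can be biased. Include both parental controls, because UAS-TNT alone may weaken odor attraction in larvae and is worth checking in adults. Then compare genotypes at the lowest dose that attracts all controls strongly and similarly, requiring silenced flies to differ from both parental controls. Use apple cider vinegar to test whether any defect is specific to ammonia.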